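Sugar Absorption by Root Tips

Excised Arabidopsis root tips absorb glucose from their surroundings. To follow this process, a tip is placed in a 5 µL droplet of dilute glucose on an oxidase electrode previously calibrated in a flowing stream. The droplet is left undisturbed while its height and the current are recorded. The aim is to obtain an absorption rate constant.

The current reflects hydrogen peroxide, whose buildup in an undisturbed droplet can mask absorption. Ordinary calibration suffices only when an enzyme-free electrode registers little and rootless droplets give the expected, evaporation-adjusted values.

When buildup is considerable, model both substances. Determine peroxide clearance, kP, in a glucose-free peroxide droplet. Scale several hours of background-subtracted current by fractional volume remaining, and fit a·exp(−kP·t) + c·exp(−kt). The root's constant is k minus the enzyme's own consumption constant. This approach assumes first-order absorption and ignores root peroxidases, so check it against a chemical glucose assay.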